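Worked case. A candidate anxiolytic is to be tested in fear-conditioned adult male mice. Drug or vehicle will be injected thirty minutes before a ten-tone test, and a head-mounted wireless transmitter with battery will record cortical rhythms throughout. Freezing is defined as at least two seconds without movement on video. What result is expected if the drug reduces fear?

The endpoint is an absence of movement in an animal bearing a load. Wherever apparatus offers a second reason for inactivity, removing the first may barely change the score.

Here a mouse relieved of fear may rest with its transmitter against the floor or wall, nose down or head tilted, probably because of the weight. A frightened mouse can freeze in the same position. An effective drug could thus appear weak or useless, by a margin that cannot be predicted.

Such propping can make freezing unscorable even in adult males, and human observers share the difficulty. Before dosing, film habituated, unconditioned mice from the side for the full test duration, with and without transmitters. If the device produces propping or immobility beyond daily variation, lighten or support it and repeat. If ambiguity remains frequent, test the drug's effect on freezing in a separate cohort without devices, and use the implanted mice for tone-aligned recordings.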